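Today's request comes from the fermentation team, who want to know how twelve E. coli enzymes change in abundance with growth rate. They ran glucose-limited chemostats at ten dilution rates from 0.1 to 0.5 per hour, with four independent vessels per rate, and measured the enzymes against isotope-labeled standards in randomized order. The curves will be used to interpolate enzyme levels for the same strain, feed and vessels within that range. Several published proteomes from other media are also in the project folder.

Do I need those other proteomes? Relying on one study causes trouble when noisy slopes from particular conditions must stand for a gene's general growth response. Here the predictions concern exactly the system that was measured, with good replication. Anything peculiar to glucose limitation belongs in the answer, and averaging in other media would blur it.

I will regress each enzyme's log abundance on dilution rate using the team's data alone, inspect the residuals for curvature, and send back the fits with prediction intervals.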